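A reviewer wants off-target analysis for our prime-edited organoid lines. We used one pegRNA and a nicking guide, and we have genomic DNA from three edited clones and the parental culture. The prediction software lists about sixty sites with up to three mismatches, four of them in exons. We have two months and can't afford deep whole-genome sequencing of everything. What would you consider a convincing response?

Targeted amplicon sequencing should satisfy most reviewers and fits within two months. I'd sequence all sixty sites in the three clones and parent using a multiplexed panel, making sure the predictions cover both guides. If that's too expensive, take the four exonic sites plus the top ten per guide.

Aim for at least 1,000 reads per site, and report substitutions, indels and pegRNA-templated changes against the parent. Clonal heterozygous changes should sit near 50%, so Sanger is a reasonable fallback for the shortlist.

Also check the target for scaffold insertions and, by long-range PCR and copy-number ddPCR, for deletions that can masquerade as homozygous edits.

Show that the phenotype agrees across independent clones, and acknowledge that unpredicted sites weren't surveyed. If the editor insists on genome-wide data, offer low-pass sequencing for large copy-number changes.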